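In sensitive single-cell PCR, the cells lining a mouse aorta can all test faintly positive for the muscle marker Myh11. Whether they make this RNA or pick it up is unknown. A purity rule that forbids any trace therefore removes the very cells under study.

Similarly, an antibody capturing one protein of a membrane complex may bring down a partner, while capturing the partner fails to recover the first, possibly because a tag is buried. Insisting on both directions discards real subunits. In each case, a reassuring sign has been made compulsory although true members can lack it.

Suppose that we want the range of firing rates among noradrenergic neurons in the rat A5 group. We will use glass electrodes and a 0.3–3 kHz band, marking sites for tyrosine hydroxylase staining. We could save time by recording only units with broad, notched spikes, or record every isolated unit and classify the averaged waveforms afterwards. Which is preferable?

The first option lets one expected trait veto a candidate before other evidence is gathered. Losses then fall on a particular class and leave no record. The notch corresponds to a clean Myh11 result or to recovery in both directions. In nearby A7, putative noradrenergic spikes frequently lack it and overlap other spikes in duration. The same should be suspected in A5, where the reported range might then describe only one subtype.

Choose the second option, and classify by proportion. In A7, the phases of ordinary spikes lengthen together, while the noradrenergic type delays its trough disproportionately. Measure from onset to the zero crossing after the main peak (D2) and to the following trough (D3). Plot D3/D2, starting with values above about 1.7 as candidates. Since this boundary is borrowed, reset it at the gap in the A5 data, if one exists. Require a site among stained neurons, and label some unnotched candidates juxtacellularly to establish whether they are noradrenergic.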